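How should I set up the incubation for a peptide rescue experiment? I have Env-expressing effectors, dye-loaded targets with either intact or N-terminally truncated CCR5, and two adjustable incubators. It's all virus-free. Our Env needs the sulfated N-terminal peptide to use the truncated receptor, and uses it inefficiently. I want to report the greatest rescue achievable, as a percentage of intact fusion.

You're comparing two things that may work best under different conditions. Any single setting can then flatter one and handicap the other. People converting cells into dopamine neurons face this, since glial progenitors do better in a simpler medium than in the standard one also used for fibroblasts. For you, the setting is the fusion-arrested hold before warming. Give both receptors the 18°C that suits intact CCR5, and your percentage will probably come out too low.

Use both incubators. Find the warmest temperature that prevents fusion for each receptor, including peptide with the truncated one. Expect about 27°C for truncated and 18°C for intact.

Timing is a separate peculiarity of this system. Truncated CCR5 apparently takes hours to engage and requires bound peptide to do it, so a late addition won't help. Add 200 μM when the cells go together, hold for two hours, then give two hours at 37°C with no washout. Lengthen the hold until rescue plateaus before calling it maximal.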